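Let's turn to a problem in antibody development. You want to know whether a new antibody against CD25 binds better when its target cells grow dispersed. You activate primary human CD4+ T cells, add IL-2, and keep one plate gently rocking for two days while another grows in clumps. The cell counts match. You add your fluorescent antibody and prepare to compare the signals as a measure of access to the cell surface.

What does that comparison assume? It assumes both sets of cells carry the same amount of target. But days of gentle agitation can lower surface CD25, and ICAM-1 too, even on cells that are already activated and supplied with IL-2. Expect the rocked cells to have less for your antibody to bind. Matching counts won't reassure us, because cells can grow equally well in different activation states.

So activate each donor's cells as one batch, and divide them into identical plates at equal volume and density. Stain dispersed samples with established antibodies to both markers at the split and on assay day. Read intensity across all live single cells, since a cell can dim considerably and still count as positive.

Now take log2 of rocked over static intensity, donor by donor. Below zero, your baseline has dropped, and you cannot read the binding difference as access alone. Confirm also that rocking reduced clumping and preserved viability.

The evidence here is limited, and not every lab sees the same thing. Run a pilot before you rely on it.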